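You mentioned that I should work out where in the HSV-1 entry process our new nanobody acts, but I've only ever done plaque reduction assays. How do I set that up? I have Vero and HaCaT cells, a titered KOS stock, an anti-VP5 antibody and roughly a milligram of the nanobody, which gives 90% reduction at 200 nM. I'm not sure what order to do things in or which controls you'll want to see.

Start with a temperature shift version of your plaque assay, which asks whether the nanobody still works once virus has attached. HSV-1 binds at 4°C but only penetrates on warming. Use confluent Vero cells in 12-well plates, about 100 PFU per well, and 1 µM nanobody. For a 15 kDa nanobody that is 15 µg/ml, so you have plenty.

Run three arms in triplicate. In the first, premix virus and nanobody for an hour, chill, and bind for an hour at 4°C. In the second, bind virus first, wash cold, and add nanobody for an hour at 4°C, leaving it on during warming. In the third, add it only after entry, for two hours. Give every arm 90 minutes at 37°C for entry, followed by one minute in pH 3 citrate buffer to inactivate external virus, and wash into medium promptly because the acid is hard on cells. Finish with a nanobody-free overlay and count after two to three days.

I'd want untreated and irrelevant nanobody wells for each arm, plus heparin at 100 µg/ml, which should work well only before attachment. Also acid wash some wells before warming, where you should see almost no plaques. Get these controls working first.

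Activity in only the first arm suggests an attachment block, while activity in the first two indicates a later entry step, such as receptor engagement or fusion. The third should show little effect.

Next, measure attachment directly, because premixing can also inhibit later steps. Bind at an MOI of 10 to 20 in the cold, wash, fix, permeabilize and stain for VP5, or use genome qPCR if the signal is weak. If binding is normal, warm for two hours with cycloheximide and look for loss of capsids at the nuclear rim. Cold binding may mostly reflect tethering to heparan sulfate, so before calling the block post-attachment, also add the premix directly at 37°C for 20 minutes, wash and count total capsids per cell. Fewer than with the irrelevant nanobody would suggest weaker stable attachment, though it's uncertain how much the cold assay misses for HSV-1.

Once you have three consistent runs, repeat the informative arms on HaCaT cells, since the entry route can differ between cell types.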